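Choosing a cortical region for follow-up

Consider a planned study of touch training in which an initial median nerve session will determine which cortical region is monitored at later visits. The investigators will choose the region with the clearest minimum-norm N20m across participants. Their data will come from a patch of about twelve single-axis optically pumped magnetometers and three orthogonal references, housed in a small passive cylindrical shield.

Reference regression alone leaves the best signal-to-noise ratio (SNR) displaced backwards from central areas, which can misdirect this choice. Adding first-order homogeneous field correction, which subtracts uniform fields, generally raises SNR while roughly halving sensor amplitude.

Process identical data both ways, and map |peak mean − baseline mean| / baseline standard deviation over each participant's sensors and regions. The maxima reflect noise too, so they do not measure localisation accuracy. Choose from the corrected maps if SNR generally rises and peaks plausibly across participants. Report both if findings are mixed; otherwise choose from the uncorrected maps.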